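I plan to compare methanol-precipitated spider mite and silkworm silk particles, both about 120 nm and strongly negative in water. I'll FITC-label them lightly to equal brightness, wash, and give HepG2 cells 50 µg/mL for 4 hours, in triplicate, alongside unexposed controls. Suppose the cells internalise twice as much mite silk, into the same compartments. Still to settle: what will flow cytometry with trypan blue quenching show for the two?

Let's write each signal as internalised mass, times brightness per unit mass, times the fraction of that brightness surviving inside the cell, plus autofluorescence. The unexposed cells, also treated with trypan blue, let us subtract the last term. Taking equal brightness to mean per microgram in the same buffer, the second term cancels.

Does the third? Fluorescein dims severalfold in acidic endosomes and lysosomes, so we will lose signal. But both silks reach the same compartments and carry the same dye. Their protein surfaces could shift its pKa differently, yet erasing our difference would require the mite label to be dimmed twice as much. With both particles strongly negative and similarly prepared, a modest mismatch is more plausible. Light labelling also leaves little self-quenching to be relieved if one silk is digested faster.

Next, we might worry that one silk sticks more to the cell surface and escapes quenching. Trypan blue quenches accessible external FITC well, and these particles are small and similar in size and charge. The unquenched remainder would have to rival the internal signal to hide a twofold difference, which is unlikely after four hours of uptake and washing.

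So we should expect the mite silk cells to show roughly twice the background-subtracted mean fluorescence of the silkworm silk cells. The raw ratio will be somewhat below two because both include autofluorescence. We should compare intensities in live single cells, since the percentage positive could approach 100% for both.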